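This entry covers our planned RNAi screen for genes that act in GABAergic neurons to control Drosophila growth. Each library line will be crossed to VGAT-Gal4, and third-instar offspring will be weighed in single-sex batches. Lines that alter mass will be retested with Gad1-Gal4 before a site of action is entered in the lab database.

1. **Record the two results separately.** The characterised VGAT-Gal4 line labels the growth-regulating insulin-producing cells (IPCs), but Gad1-Gal4 #51630 does not. Each is only partly GABA-positive, so passing both rounds does not identify a cell type.

2. **Cross every hit to Ilp2-Gal4.** Include hits with normal Ilp2 retention, phospho-Akt or FoxO localisation, because these can overlook an IPC contribution in young larvae.

3. **Repeat positives with Ilp2-lexA::VP16 and lexAOP-Gal80.** Ilp2-Gal4 has weak nerve cord expression, so rescue is what establishes an IPC requirement. Include no-RNAi and no-LexA controls.

4. **Stain for the target protein.** Protection can be incomplete in around one larva in five.

5. **Check our screening stocks with UAS-CD8::GFP and Ilp2 staining.** Examine them when growth diverges and in late third instar. Where IPCs are unlabelled, confirm that knockdown spares their protein, in case of earlier expression.

6. **Try protecting IPCs in any screening driver that labels them.** This extension is not yet validated, but step 3 cannot locate another driver's effect. Map other cells if a deficit outlasts verified protection.

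7. **Enter hits under the driver's name.** Add "GABAergic" only once the GABA-positive subset is shown to be responsible.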